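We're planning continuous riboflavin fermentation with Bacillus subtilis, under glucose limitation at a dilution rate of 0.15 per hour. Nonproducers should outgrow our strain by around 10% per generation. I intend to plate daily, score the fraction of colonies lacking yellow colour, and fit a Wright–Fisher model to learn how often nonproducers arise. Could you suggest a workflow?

Use Wright–Fisher only for their advantage. With selection that strong, it can exaggerate the formation rate three- to fivefold despite fitting well. Whichever missing feature of the culture is to blame, modelling the chemostat explicitly eliminates the excess in simulation.

Include producers, nonproducers and other beneficial mutants, with Monod growth on a shared glucose pool that is fed, consumed and diluted. Advance in brief steps, drawing Poisson divisions, mutations and washouts, with dilution at 0.15 per hour. Fit your colony fractions by neural posterior estimation, and take the nonproducer formation rate from there.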